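Oiling a small hole prepares it to hold an electrically tight membrane. A hexadecane and silicone oil mixture does this for pure lipid, but can leave a lipid-polymer blend leaky, possibly by disturbing the seal. Compared on that oil, the blend looks inherently worse.

Drug release tests also depend on a default. A formulation in an acid-resistant polymer can beat the crystalline drug in standard intestinal fluid, then lose its advantage at lower pH, probably through crystallization. In each case, the ranking belongs to the conditions.

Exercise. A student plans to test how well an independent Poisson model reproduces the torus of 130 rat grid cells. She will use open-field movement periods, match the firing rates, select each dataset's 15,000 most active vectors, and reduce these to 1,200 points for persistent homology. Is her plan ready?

Solution. She applies one inherited step to differently produced candidates, which tends to underrate the one less suited to it. Her selection rule is the oil or the pH, and the model is the disadvantaged material. She would overstate its failure.

Keeping active vectors brings out a recorded torus but weakens a plain Poisson one, probably because it collects oscillation peaks in the first and chance spikes in the second. Raising simulated rates won't close the gap. Nor is switching to random points like switching to an oil that suits both membranes, since it largely destroys the recorded torus. Her main analysis must apply both rules to both datasets. As a control, she should multiply all simulated rates by one rectified sum of cosines averaging one, and report all six combinations.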